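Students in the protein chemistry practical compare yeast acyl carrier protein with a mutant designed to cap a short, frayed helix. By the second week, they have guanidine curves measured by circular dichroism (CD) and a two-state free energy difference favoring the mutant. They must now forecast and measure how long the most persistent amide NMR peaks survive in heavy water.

1. Locate the cap on the parent's protection map. If it lies outside the slowest-exchanging core, forecast nearly unchanged lifetimes, because steadying a loose helix can shift CD curves without stabilizing the core.
2. Treat exp(ΔΔG_CD/RT) as the likely maximum slowing, since smooth curves can conceal overlapping transitions.
3. Record both samples from a quarter to three parental half-lives, where small differences show best.
4. Add early spectra, because amides beside the cap may slow more.
5. Check again much later, as this forecast has limited experimental backing.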